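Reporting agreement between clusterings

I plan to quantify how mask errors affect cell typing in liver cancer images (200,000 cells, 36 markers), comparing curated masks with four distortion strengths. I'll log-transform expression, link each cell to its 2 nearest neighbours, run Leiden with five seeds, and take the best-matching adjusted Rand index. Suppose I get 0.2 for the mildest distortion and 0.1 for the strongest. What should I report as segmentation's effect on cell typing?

What strikes me is that even the mildest distortion gives only 0.2. Either cell types are extraordinarily fragile, or my clustering barely agrees with itself after any change.

With only two neighbours per cell, a graph of 200,000 cells is a sparse web of chains and small fragments. Leiden will probably split it into many more clusters than there are cell types. In 36 dimensions, tiny intensity changes swap nearest neighbours and redraw those clusters, so the adjusted Rand index can collapse while every T cell remains among T cells. That could explain most of the disagreement. Taking the best of five seeds cannot repair the graph, and even good agreement between seeds on one fixed graph would not show stability to small input changes.

I wouldn't report 0.2 and 0.1 as segmentation's effect on cell typing, since they probably mostly reflect graph instability. I would rerun with roughly 15 to 50 neighbours and establish a baseline from curated masks, using both different seeds and negligible added noise. Then I would annotate the clusters and report the loss of cell type agreement relative to that baseline at each distortion, averaged over seeds.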